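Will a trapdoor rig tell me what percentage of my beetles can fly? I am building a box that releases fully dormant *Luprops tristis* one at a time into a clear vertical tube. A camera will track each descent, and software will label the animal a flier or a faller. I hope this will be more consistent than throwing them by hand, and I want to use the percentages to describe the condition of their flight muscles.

Your trapdoor is essentially an automated toss, so expect it to miss fliers. Dormant *L. tristis* do not fly when thrown, but take off en masse from a wet tile.

Aim the camera at an earthen tile, half covered with water and clear of its plastic tray's walls. Load 20 randomly picked beetles onto the exposed part and film well past the slowest pilot takeoff. Report how many of the 20 fly, remembering that some stayers may be capable too. Use the tile for your flight counts, and require dissection before calling any muscles degenerated.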